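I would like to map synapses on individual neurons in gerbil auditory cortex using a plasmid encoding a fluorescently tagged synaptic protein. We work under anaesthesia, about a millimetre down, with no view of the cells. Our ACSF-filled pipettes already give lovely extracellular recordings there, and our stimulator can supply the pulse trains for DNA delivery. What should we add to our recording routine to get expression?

The usual move is to add plasmid to your ACSF, but in mice that can yield no expression despite good recordings. Instead, put 50–300 ng/µl plasmid into an intracellular mixture of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Advance only until resistance gains 8–10%. Before electroporating a silent contact, require a spike in response to 2–5 ms pulses of 10–200 nA. This extrapolates from limited mouse evidence, so confirm expression in two or three gerbils first.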